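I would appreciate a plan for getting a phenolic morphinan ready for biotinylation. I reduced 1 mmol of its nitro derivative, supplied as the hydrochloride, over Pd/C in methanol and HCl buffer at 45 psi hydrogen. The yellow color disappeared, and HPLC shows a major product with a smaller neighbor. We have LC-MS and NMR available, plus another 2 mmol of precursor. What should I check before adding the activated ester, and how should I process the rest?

Check first for a monochlorinated amine. HCl can supply chlorine despite the reducing conditions, so a search for over-reduction alone could miss your impurity. The evidence is qualitative and comes from one substrate, with the site and mechanism unproven, so measure the level in your own crude.

1. Run positive-ion LC-MS. Negative mode can mislead you, because the desired amine can form a chloride adduct.
2. Calculate the amine's [M+H]⁺, add 33.96 for replacement of hydrogen by chlorine, and extract that ion.
3. Look for a coeluting isotope peak two units higher at roughly one-third the intensity. This pair should normally elute separately from the target. Estimate its level from the UV trace.
4. Search also for hydroxylamine (+16), over-reduced material (+2) and remaining nitro compound (+30), all relative to the amine.
5. To locate any chlorine, isolate the byproduct and record its proton NMR spectrum. Substitution at C-1 or C-2, the probable sites, should leave a one-proton singlet in place of the two phenol-ring protons near 6.6–6.7 ppm. Rely on the integral, because the parent's two protons can already overlap as a singlet.
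6. Remove any chlorinated material before biotinylation, since its amine can also react.
7. Convert the remaining precursor to the free base and hydrogenate it with acetic acid in place of HCl. This change matters most, because it removes both sources of chloride.
8. Alternatively, dissolve the free base in ethanol at about 20 mL per mmol, add wet Raney nickel in portions, and add about eight equivalents of hydrazine dropwise in a fume hood. Stir vigorously under nitrogen at room temperature for about an hour, allowing gas to escape. Filter through Celite and wash with ethanol, methanol and hot methanol, keeping the pyrophoric cake wet.
9. Repeat the LC-MS check on the new batch before coupling.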